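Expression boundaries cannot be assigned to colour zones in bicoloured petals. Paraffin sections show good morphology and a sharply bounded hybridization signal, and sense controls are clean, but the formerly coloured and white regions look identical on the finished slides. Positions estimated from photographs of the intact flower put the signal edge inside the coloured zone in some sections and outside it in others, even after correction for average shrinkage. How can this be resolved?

Inspect unstained sections still in wax. In snapdragon, pigment can survive embedding, disappearing during dewaxing and later processing, though your species or protocol may differ. If the boundary is sharp and matches fresh tissue, photograph each mounted section before dewaxing, hybridize, rephotograph and align using anatomical landmarks. This largely avoids the local distortion, cutting angle and water bath stretching that an average shrinkage correction misses.

If colour is absent or smeared, mark fresh petals. Under a dissecting microscope, cut a strip crossing the boundary and clip a corner to identify the coloured end. Blot it, apply a very fine line of insoluble tissue marking ink along the boundary, let it set and photograph it to record any offset. Embed so that sections cross the line at right angles, putting an ink dot in each. Test a few pieces first for ink retention and unchanged signal. If ink will not stick, make fine pinholes along the boundary, fix immediately to limit wound responses, and locate them in serial sections.

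Measure from pigment edge or mark to signal edge in cell numbers across several petals. Score the upper and lower epidermis separately, since their colour boundaries may not coincide. Check your existing slides too, as a change in cell shape sometimes tracks the colour boundary and, once confirmed in fresh tissue, could rescue them.

Alternatively, cut unfixed cryosections at 15 to 20 µm, photograph the pigment while they are dry, then fix, hybridize and overlay images of the same section. A persistent offset larger than your alignment error is probably biological, since pigment can outlast the transcript.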